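One assay condition can lie near one candidate's optimum and far from another's. The enzyme UBIAD1 makes vitamin K2 using lipid donors of various lengths. In crude membranes, added magnesium inexplicably slows the reaction with the long donor while speeding it with shorter ones. A preference measured in one buffer therefore partly describes that buffer.

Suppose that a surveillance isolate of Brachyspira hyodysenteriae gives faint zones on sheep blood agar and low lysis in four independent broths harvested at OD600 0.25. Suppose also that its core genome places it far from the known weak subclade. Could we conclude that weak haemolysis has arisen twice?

Distant relatives are being compared at one point, where any with different requirements may underperform. The strains correspond to the donors and culture density to magnesium, although no common mechanism is implied. An underrated isolate would create a false second origin.

The conclusion is premature, because in this species an isolate weak on plates and at 0.25 can reach full activity at about 0.55, for reasons unknown. Retest at both densities beside the strong reference and a weak subclade member, sampling later if activity is still climbing. Persistent weakness would support a separate origin. If the isolate draws level with the reference, label it strong and density dependent, on that evidence and never on ancestry alone.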